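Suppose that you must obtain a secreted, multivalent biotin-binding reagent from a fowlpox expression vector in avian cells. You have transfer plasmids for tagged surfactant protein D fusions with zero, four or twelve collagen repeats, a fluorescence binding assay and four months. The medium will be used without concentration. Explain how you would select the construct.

Model answer: The convenient approach, transfecting infected cells, tests the designs outside the genome that must finally express them. Such a proxy can identify working proteins while misranking their eventual abundance, and abundance directly affects the strength of unconcentrated medium.

In vaccinia, collagen-containing fusions of this kind can come first by transfection but, through unexplained poor expression, trail a collagen-free fusion with a linker as recombinants. Fowlpox and this partner are untested, so overvaluing collagen is a possibility to check.

I would add flexible-linker variants and use transfection only to narrow the field. I would then construct the leading collagen design and the best collagen-free one simultaneously, even if the latter placed lower. Using verified, titred stocks, I would infect the production cells at matched multiplicity and harvest together. I would select the recombinant whose medium reproducibly reaches a fixed, unsaturated fluorescence at the greatest dilution.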